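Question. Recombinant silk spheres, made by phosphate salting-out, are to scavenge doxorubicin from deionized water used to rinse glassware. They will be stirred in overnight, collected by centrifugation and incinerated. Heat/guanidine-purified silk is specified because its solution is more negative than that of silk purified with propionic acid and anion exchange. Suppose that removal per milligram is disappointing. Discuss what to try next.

Model answer. Competition from dissolved salts is a natural suspect, but the rinses are made with deionized water. The weaker link is that a sorbent has been selected by a property of its precursor. A solid's accessible surface is created as it forms, and may reflect the precursor's conformation as much as its overall charge.

Here the precursor is dissolved silk, and the selection may have gone backward. The acid-purified protein, though less negative, can assemble into porous spheres that are about twice as negative and capture some 1.7 times as much doxorubicin. Altered packing is a plausible but unproven reason, and the uptake estimate is preliminary. Abandoning silk at this point could mean discarding it after testing only the poorer version.

Prepare spheres from both stocks in parallel and compare their zeta potentials in 10 mM NaCl. Give 1 mg of each a night in 1 ml of 25 µg/ml doxorubicin, assay the supernatants, and confirm the winner in real rinse water. The acid stock should be used as purified. Precipitation followed by guanidine thiocyanate erases the differences in sphere size and texture, which offers no benefit for waste capture, and nobody should assume that the greater charge and uptake would survive it.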